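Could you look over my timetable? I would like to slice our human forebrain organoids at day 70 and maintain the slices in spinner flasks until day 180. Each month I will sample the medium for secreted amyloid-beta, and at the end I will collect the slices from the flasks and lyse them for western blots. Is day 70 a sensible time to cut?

Yes, go ahead. Cutting in advance is a problem when mature slices must later attach to coated glass, since they fail to stick after days or weeks of floating. Yours remain in suspension until lysis, and neither readout requires attachment. Early slicing helps you, because thin tissue receives more oxygen and nutrients, limiting the core necrosis that is common after about day 100. Cut at day 70, keep the stirring gentle, and sample at a consistent interval after each medium change. Then harvest at day 180 as planned.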